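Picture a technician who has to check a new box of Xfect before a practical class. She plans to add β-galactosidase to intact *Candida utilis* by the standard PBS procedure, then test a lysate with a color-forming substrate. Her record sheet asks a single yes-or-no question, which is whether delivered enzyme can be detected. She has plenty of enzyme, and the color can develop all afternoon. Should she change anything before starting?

The usual procedure uses PBS, and its weakness is yield. In this yeast, it gives under half the total activity you would get from early-log cells in salt-free MES at pH 6.0. That matters when protein is scarce, or when an experiment depends on loading each cell heavily.

But look at her record sheet. She needs only detectable enzyme, and the PBS procedure already delivers that. A stronger color would earn exactly the same tick in the box. She is also right to use whole cells, because Xfect carries active β-galactosidase through the wall of this species.

So let us walk through her day. She grows the yeast in YPD, collects it, and suspends it in PBS at 4 × 10⁷ cells per mL. She mixes 4 µg of enzyme with Xfect, using the dose and volume in the instructions, and waits 30 minutes at room temperature. In a second tube, she prepares the same amount of enzyme without Xfect. Each mixture goes onto an equal number of cells for an hour at 30°C, and then she washes with PBS.

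Can she lyse them now? Not quite, because some enzyme stays on the outside of washed cells, and it makes color just as well as enzyme that went in. She gives both samples 1% trypsin in PBS for 5 minutes at 37°C and washes again. Then she lyses them, adds substrate, and lets both reactions develop for the same time.

Color clearly above the control tells her that the reagent has moved enzyme into the cells. It doesn't tell her whether that enzyme lies in the cytosol, endosomes or vacuoles, but any of those satisfies her question. She should run the check in PBS, as she planned.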